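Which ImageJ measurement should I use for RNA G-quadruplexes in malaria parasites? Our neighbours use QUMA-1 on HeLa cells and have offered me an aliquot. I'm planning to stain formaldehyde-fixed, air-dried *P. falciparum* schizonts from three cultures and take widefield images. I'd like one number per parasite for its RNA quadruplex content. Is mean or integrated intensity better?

Best answer: Neither gives you that by itself. The dye is RNA-selective in human cells, but in fixed *P. falciparum* much of the staining looks nuclear and is lost with DNase. Measuring the entire parasite overstates RNA, and the limited, qualitative evidence offers no factor to correct it.

For each culture, treat one permeabilised slide with DNase, one with RNase and one with buffer before staining. Keep stages and exposure matched. Call only what survives DNase and disappears with RNase candidate RNA quadruplex signal. Without those slides, label your axis "QUMA-1 fluorescence".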